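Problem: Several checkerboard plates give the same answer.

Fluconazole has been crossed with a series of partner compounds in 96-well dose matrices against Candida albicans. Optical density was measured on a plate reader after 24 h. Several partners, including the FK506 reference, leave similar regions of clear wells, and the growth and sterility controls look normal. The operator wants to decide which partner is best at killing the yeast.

Incubate the matrices for 72 h, then compare the partners by the living cells left in the wells. A well that is clear on day one may contain dead cells, arrested cells or survivors that will soon multiply. Even early colony counts cannot settle the matter, because calcineurin inhibitors such as FK506 and cyclosporin A can kill strongly with fluconazole at first and still allow regrowth by day three.

1. Prepare replicate plates with untreated and single-drug wells, and protect them from evaporation. Consider adding brefeldin A as a reference partner for lasting killing.
2. Read the fluconazole-only MIC at 24 and 72 h. An increase above twofold signals tolerance. Without it, the strain may not distinguish the partners.
3. At 72 h, resuspend every well, including the clear ones, and transfer 2 µl to drug-free agar. Incubate for 24–48 h and note which dose pairs fail to recover.
4. Take promising pairs into counted cultures, since a blank spot can conceal hundreds of cells per millilitre. Inoculate near 10⁵ CFU/ml and plate washed samples at 0, 24, 48 and 72 h. Use a broad dilution series plus 100 µl undiluted, for a limit of 10 CFU/ml.
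5. Subtract the 72 h log₁₀ count from the starting log₁₀ count. This number decides the ranking, and three or more is considered fungicidal.
6. Note the 24 h kill separately. Also subtract the lowest log count from the final one, and accept this rebound as real only if it exceeds replicate scatter.
7. Leave undetectable cultures tied until lower partner doses or larger plated volumes separate them. Continue sampling if the order could still change.

Late recovery has been documented under few conditions and its cause is unsettled, so watch the FK506 cultures to see whether it occurs in your medium. An empty plate does not prove a sterile culture.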